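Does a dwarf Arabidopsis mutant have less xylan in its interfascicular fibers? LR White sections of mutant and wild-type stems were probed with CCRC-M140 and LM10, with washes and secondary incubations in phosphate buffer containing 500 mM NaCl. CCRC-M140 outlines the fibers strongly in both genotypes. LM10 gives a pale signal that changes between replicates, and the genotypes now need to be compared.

Brightness requires epitope, retained primary and working secondary. High salt can undermine LM and JIM binding while mouse CCRC antibodies perform well, so pale rat LM10 cannot by itself implicate tissue or secondary. Retention is at stake during every wash and the secondary incubation. It follows that both should use 100 mM NaCl in 10 mM potassium phosphate, pH 7.2. Support is only observational, so verify on adjacent sections, changing salt alone and including positive and no-primary controls at both concentrations. If specific labeling recovers, redo both genotypes at 100 mM before comparing them.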